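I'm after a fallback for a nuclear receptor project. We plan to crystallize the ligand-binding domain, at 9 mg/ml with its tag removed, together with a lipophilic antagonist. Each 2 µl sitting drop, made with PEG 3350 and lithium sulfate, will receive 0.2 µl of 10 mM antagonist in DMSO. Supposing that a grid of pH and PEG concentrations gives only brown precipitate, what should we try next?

Notice what your grid would hold constant: in every well, an oily compound passes abruptly from an organic solvent into water. Such a step can leave a solute far above its new solubility limit, and modest adjustments to the receiving liquid seldom close the gap.

For you, that means about 0.9 mM antagonist in a sulfate solution. I would suspect that the brown material is ligand, in which case redesigning the construct would mean discarding a perfectly good protein. Check by repeating a few drops without receptor, and a few with receptor and plain DMSO. Solid in the first set alone would point to the antagonist.

With a hydrophobic kinase inhibitor, precipitation from a clear DMSO stock can prevent crystal growth in PEG and salt, and a change of vehicle can cure it. Whether that carries over to your receptor needs testing. Dissolve dry antagonist to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and use 0.2 µl per 2 µl drop, with the same two controls. Try this before using less antagonist, which can cost occupancy, and use an omit map to establish what actually fills the pocket.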